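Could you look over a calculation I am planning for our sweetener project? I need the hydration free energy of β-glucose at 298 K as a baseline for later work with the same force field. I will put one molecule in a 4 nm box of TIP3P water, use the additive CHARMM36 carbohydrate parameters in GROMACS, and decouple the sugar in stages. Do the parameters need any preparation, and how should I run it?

A hasty result based on retuned hydroxyls would no longer describe CHARMM36, and so would be the wrong baseline for your project. Glucose does need attention in AMOEBA when its parameters come from Poltype2 with grid-based multipoles. There, the default scaling of hydroxyl oxygen quadrupoles to 0.7 leaves hydration roughly 4–5 kcal/mol less favourable than the usual reference. Additive CHARMM36 uses fixed point charges and has no atomic quadrupoles to scale, so the ordinary procedure applies.

1. Build β-glucose from the distributed topology, and confirm that you have the intended anomer.
2. Solvate it with the CHARMM version of TIP3P. Use particle mesh Ewald electrostatics and the force field's recommended cutoff settings.
3. Minimize the energy, then equilibrate at 298 K and 1 bar until the density is steady.
4. Set up about twenty windows. Turn off the sugar–water electrostatics first, then the Lennard-Jones interactions with a soft-core potential. Keep the sugar's internal interactions on, so that the final state represents the molecule in the gas phase.
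5. Start with several nanoseconds per window, discarding the equilibration period. Check that the hydroxyl and hydroxymethyl groups rotate, especially near the decoupled end.
6. Combine the windows with BAR or MBAR. Add windows where neighbours overlap poorly, and estimate the uncertainty from independent repeats.
7. Reverse the sign, since ΔG(hydration) = −ΔG(decoupling). Report it for equal concentrations in gas and solution.

When you compare with the literature, mention both the customary −25.5 kcal/mol and the alternative derivation of about −18. Your baseline needs to be a converged value for the model you will actually use, so run CHARMM36 as distributed.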